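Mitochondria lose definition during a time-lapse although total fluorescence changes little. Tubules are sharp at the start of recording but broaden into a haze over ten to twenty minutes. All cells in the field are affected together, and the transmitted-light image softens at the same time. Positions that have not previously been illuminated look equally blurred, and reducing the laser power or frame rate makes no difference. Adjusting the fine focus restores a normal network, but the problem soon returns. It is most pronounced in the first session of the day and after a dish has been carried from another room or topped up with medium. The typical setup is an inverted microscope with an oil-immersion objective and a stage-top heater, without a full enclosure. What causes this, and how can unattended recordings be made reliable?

This is thermal focus drift. The oil couples the warm dish to a cooler objective, and the dish, stage and lens shift as their temperatures settle. Recovery on refocusing, together with blurring in transmitted light, excludes photodamage.

1. Switch on the microscope and heater one to two hours early, with a dummy dish oiled to the objective.
2. Fit an objective heater if possible, adjusted to keep the medium above the lens at 37 °C.
3. Clamp the real dish and let it settle for 20 to 30 minutes. Carry it in a warmed box, keep the lid on, and make additions small and prewarmed.
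4. Engage hardware focus lock, which is the most dependable protection for unattended runs.
5. Without one, run software autofocus on transmitted light every minute or two. Alternatively, collect a stack extending 2 to 3 µm either side of focus and select the sharp planes afterwards, accepting the extra exposure.
6. Shield the stage from air conditioning. Even an improvised enclosure helps.

Before a long run, record beads stuck to a dish for 30 minutes. Drift that tapers off calls for longer equilibration, whereas oscillation suggests heater or room temperature cycling. Aim to stay within about 0.3 µm.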